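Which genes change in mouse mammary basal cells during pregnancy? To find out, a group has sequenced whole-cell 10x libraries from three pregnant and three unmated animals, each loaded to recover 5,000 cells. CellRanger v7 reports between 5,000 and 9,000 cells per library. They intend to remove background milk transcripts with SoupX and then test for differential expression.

Every droplet captures free RNA from the suspension, and only some also capture an intact cell. Suppose a marker set makes up a share s of ambient RNA. A cluster that does not express it, with N total UMIs and contamination ρ, should contain m = ρNs marker counts. Hence ρ = m/(Ns).

For empty droplets, m is about Ns, so ρ approaches one. Calling them cells can therefore raise a library's estimate severalfold. SoupX then oversubtracts in that library, and uneven subtraction can masquerade as a pregnancy effect.

Such droplets hold little RNA, so look for surplus calls forming a low peak in a log UMI histogram. Where they do, and loading counts are trustworthy, rerun with `--force-cells` at about 1.2 × 5,000 = 6,000. Some low peak must survive to show that good cells fit under the cap, so raise it otherwise. Cut at each library's trough, sparing groups with their own markers, then recluster and run SoupX with the full raw matrix.

This remedy is only lightly tested, so confirm that ρ holds steady across neighboring caps before comparing animals.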